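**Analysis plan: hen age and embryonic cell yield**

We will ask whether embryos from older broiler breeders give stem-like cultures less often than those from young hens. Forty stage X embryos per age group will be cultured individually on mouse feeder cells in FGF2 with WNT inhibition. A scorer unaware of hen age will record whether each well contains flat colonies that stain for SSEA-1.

All wells will use one batch of inactivated STO feeders, with IWR-1 plus XAV-939 and FGF2 at 4 ng/mL. Primary mouse embryonic fibroblasts will not be substituted. They let chicken cells differentiate, reducing expected success from most embryos to around a tenth, which could conceal an age effect. Because this preference is not established across breeds, spare broiler embryos will be piloted first.

We will calculate positive embryos divided by seeded embryos for each group and compare groups by Fisher's exact test. Conclusions will concern short-term colony formation only.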